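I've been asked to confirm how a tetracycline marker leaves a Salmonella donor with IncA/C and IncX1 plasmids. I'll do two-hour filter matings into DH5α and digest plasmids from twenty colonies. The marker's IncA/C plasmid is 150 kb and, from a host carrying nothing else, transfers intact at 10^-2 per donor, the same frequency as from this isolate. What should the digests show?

Several plasmids and only one recipient make a combination that can mislead. Where transfer is very scarce, selection may recover fusions or transpositions, and the recipient can sway which appear. That effect is unexplained and varies between labs, so at 10^-7 or below I would check for it with several strains.

But it needs ordinary transfer to be so poor that oddities make up the yield. This plasmid travels unaided and unchanged from one donor in a hundred, which would swamp them.

I expect the donor's IncA/C pattern, possibly with extra bands where IncX1 comes along. I'll use DH5α alone and run the twenty digests beside the donor's.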